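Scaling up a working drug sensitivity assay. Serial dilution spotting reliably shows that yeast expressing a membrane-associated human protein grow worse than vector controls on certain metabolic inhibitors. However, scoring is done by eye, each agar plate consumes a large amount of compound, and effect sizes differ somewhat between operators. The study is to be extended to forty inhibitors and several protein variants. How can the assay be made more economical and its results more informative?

Move to liquid growth curves in microplates. A 96-well culture needs about 150 microliters, against 20 to 25 mL per agar plate, and gives an objective dose response.

1. Validate with two or three known hits and an inactive compound, since potency can differ between liquid and agar.
2. Standardize the inoculum by diluting log-phase cultures to an OD600 of about 0.05 in selective medium, with fixed induction timing.
3. Find each inhibitor's range using vector and wild-type protein, then test variants on the informative compounds at eight twofold doses. Keep DMSO constant, at 1% or less.
4. Read every 15 minutes for 24 to 48 hours at 30°C with shaking. Fill edge wells with medium, and include vector, solvent and reference inhibitor controls on every plate.
5. Normalize the area under each curve to that strain's solvent control, so that slow baseline growth isn't mistaken for sensitivity. Report IC50 ratios against vector with confidence intervals, using three independent transformants on separate days.
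6. Test hits on soluble GFP and GFP targeted to your protein's membrane, at comparable expression. For the plasma membrane, add the last nine residues of Ras2 or Ste18 to GFP's C terminus. Blocking sphingolipid synthesis can make even this harmless protein toxic, and other inhibitors need checking. Only sensitivity beyond anchored GFP's is potentially specific to your protein.

Check each variant's expression and localization, since a poorly expressed one will look inactive. If compound use remains high, deleting PDR5 often lowers the dose needed, although the phenotype must be revalidated.

Without a suitable reader, or for compounds that interfere with absorbance, spot onto 24-well agar plates and quantify photographs by software. Keep conventional spotting for confirming key hits.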